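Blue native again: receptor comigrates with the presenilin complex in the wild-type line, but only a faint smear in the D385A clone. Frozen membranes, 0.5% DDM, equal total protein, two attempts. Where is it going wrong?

My first suspicion is that the D385A clone has less receptor or assembled complex, which equal total protein won't reveal. D385A normally remains uncleaved but can still assemble, so I'd check these in order:

1. The clone may express poorly. Run both membrane preps on SDS-PAGE and probe for receptor, presenilin, PEN-2 and mature nicastrin. If they're low, try two more clones or a pool.
2. The mutant complex may be falling apart in DDM, which can dissociate gamma-secretase. Compare 0.5% and 0.25% DDM with 1% digitonin for 30 minutes on ice, at matched protein concentration. Use fresh membranes if all three smear.
3. The receptor may be aggregating or staying insoluble. Compare supernatant and pellet after 100,000 g for 30 minutes, and increase the detergent-to-protein ratio if it pellets.

The quickest discriminator is to reprobe your native blot for nicastrin. Weak signal suggests low abundance or poor extraction, while smaller species suggest incomplete assembly or dissociation. A sharp, full-size complex with normal soluble receptor means the association may really depend on presenilin activity, endoproteolysis or, more speculatively, binding that needs the aspartate itself.

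In that case, treat wild-type cells overnight with 1 µM DAPT to test the activity requirement. Confirm by co-immunoprecipitation in 1% CHAPSO, and check that the receptor band shifts in presenilin knockout cells, since comigration alone doesn't establish binding. Before concluding that binding needs cleavage, check whether it survives in an inactive PAL-motif mutant, which keeps both aspartates.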